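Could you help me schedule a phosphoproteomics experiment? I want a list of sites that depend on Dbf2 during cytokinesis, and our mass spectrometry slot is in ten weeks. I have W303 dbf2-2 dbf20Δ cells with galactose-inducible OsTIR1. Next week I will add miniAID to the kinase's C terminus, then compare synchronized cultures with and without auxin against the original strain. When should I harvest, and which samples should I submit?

The usual route is to tag directly and assume the degron is inert until induced, but that would leave you with no valid strain to harvest. One or three miniAID repeats make dbf2-2 dbf20Δ inviable without galactose or auxin, because the sole, already weakened kinase cannot bear the tag.

Spend the first weeks introducing and sequencing CDC14-TAB6-1. This dominant allele frees Cdc14 more readily from the nucleolus, partly covering for Dbf2. Then add 3×miniAID, select at 25°C, and confirm that dbf2-2 is retained. Keep clones that grow at 30°C on YPD and on 2% raffinose with 1% galactose, but stop when the latter also contains 0.1–0.25 mM auxin.

Set the harvest from a western blot time course at your experimental temperature. Submit tagged and untagged cultures, each with and without auxin, all carrying CDC14-TAB6-1. Your original strain is an unsuitable reference, because altered Cdc14 activity could masquerade as Dbf2 dependence. Match sugar, temperature and cell-cycle stage, and check budding, DNA content and lysis, since depleted cells may rebud.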